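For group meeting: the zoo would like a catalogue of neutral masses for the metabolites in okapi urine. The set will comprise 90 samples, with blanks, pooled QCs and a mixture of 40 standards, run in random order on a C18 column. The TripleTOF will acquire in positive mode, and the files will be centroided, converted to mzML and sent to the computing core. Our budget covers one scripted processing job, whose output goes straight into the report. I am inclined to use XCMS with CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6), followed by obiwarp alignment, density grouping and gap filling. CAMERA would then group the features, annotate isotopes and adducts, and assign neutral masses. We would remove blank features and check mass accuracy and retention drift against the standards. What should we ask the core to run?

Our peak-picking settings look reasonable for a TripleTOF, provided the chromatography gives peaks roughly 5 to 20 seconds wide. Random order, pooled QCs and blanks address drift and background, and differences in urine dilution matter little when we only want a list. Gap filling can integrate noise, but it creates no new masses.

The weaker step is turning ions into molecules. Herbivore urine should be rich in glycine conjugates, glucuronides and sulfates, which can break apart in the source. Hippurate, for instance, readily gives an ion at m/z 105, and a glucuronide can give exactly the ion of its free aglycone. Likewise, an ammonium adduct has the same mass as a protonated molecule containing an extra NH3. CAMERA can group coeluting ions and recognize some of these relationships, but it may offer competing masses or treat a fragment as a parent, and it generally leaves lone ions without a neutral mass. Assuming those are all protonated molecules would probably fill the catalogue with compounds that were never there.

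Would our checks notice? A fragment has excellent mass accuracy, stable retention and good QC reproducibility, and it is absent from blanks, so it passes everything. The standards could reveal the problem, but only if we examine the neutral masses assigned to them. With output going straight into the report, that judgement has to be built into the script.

Requiring several related ions would help, provided we detect them. Which earlier step could discard that evidence? Weak adducts are vulnerable to any intensity cutoff, and omitting prefilter leaves one in force, at three scans reaching 100. Whether that number is high or low cannot be worked out from our design. Limited experimental evidence suggests that it can be too high for centroided TripleTOF files, where it tends to keep the protonated ion and lose its companions. Gap filling cannot restore a feature that was never picked in any sample.

Our request should be CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), noise = 0), followed by the planned steps. Because the loss depends on our intensity scale, the script should also pick the standards with the default and print companion counts and correct neutral masses for both settings. The larger feature list will include noise, so the export should mark lone ions, competing masses and apparent fragments as unconfirmed.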